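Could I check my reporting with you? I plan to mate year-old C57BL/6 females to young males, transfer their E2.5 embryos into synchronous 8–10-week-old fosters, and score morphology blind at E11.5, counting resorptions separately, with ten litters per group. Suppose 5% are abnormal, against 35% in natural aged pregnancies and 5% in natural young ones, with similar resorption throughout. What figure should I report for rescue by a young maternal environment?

Let's start with what differs between the groups. The transferred embryos get a young mother, but they also undergo flushing, handling and transfer. Could that distort our comparison? Any damage should add abnormalities or losses, yet we see the young baseline of 5% with similar resorption. Handling damage therefore looks small and runs in the wrong direction to explain the rescue.

Could we instead be selecting better embryos? To get from 35% to 5%, we would have to exclude about nine in ten of those destined to be abnormal. Appearance at E2.5 is unlikely to predict later defects that well, although we should report the numbers recovered, transferred and implanted.

Now we can do the arithmetic. The age-associated excess is 35 minus 5, or 30 percentage points, and transfer removes all 30. We should report that transfer to young fosters reduced abnormalities from 35% to 5% of scored embryos, an estimated 100% rescue of the age-associated excess at E11.5, with a litter-based confidence interval. The alternative figure of 86%, from 30 divided by 35, is the relative reduction in all abnormalities, including the background seen in young pregnancies.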